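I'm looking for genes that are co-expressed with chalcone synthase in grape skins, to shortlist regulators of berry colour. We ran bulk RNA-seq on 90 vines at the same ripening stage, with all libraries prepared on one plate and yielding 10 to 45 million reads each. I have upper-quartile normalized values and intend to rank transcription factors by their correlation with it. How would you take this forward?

A quick ranking could promote unrelated genes and bury real partners. Even on one plate, many genes' counts are not proportional to library size, so upper-quartile values can still trend with it. Matching trends raise a correlation, and opposing trends lower it.

First, correlate every normalized gene with log library size, using Spearman's method. For 90 vines, chance puts about 5% beyond ±0.21. If that is roughly what you see, rank as planned. If there is a clear excess, regress each gene on log library size and rank using residuals, after checking that berry colour does not itself track library size.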